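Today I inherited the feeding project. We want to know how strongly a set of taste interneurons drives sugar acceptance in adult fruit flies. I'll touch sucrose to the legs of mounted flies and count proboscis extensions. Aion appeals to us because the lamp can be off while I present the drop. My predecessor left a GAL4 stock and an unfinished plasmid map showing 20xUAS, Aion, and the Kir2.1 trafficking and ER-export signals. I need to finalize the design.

Each extension count will reflect the fly's normal response, any effect of carrying the opsin, and any effect of opening it. Comparing lit with unlit flies reveals only the last of these. If expression alone already suppresses extension, I could get a significant result and still undervalue these neurons.

Aion with these signals carries that risk at 20xUAS, so I'll redraw the map with 5xUAS. That level suffices in one larval cell type, but I must verify it in adult taste circuits. I wouldn't make the same change for tagged KCR1, where the validated 20xUAS lines are the starting point and 5xUAS is untested.

Before any silencing, I'll offer sucrose to unlit driver-plus-Aion, driver-only and effector-only flies, all fed retinal. Should the first group respond abnormally, my microscope lamp is the first suspect. I'll switch to infrared viewing, close the channels at 595 nm and retest, reducing expression if that fails.

Then I'll count extensions before opening, after opening and after closing, with GtACR1 as a reference. I'll keep the lowest expression giving normal responses, adequate suppression and recovery.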